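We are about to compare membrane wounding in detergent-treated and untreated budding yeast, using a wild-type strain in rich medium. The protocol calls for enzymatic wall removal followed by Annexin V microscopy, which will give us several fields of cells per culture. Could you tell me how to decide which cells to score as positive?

Accepting any fluorescent patch would put unstressed cells among your casualties, because bud scars show Annexin V signal once yeast have been digested for staining.

Use Calcofluor white alongside it to locate the scars, which look like chitin rings. Don't reject all chitin-associated signal, since wounds from mild SDS coincide with chitin spots. For a different detergent, check that pattern yourself. Confirm that untreated cells have most of their patches on rings. Then call a cell positive only if it has a patch outside the rings, and compare that percentage between cultures.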